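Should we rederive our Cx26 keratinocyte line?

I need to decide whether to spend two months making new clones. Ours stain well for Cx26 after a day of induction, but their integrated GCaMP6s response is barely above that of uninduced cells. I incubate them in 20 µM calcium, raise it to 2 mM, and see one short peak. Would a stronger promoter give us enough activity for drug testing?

Retest your existing clones from 60 µM calcium before rebuilding anything. Keratinocytes with working hemichannels can give just a short peak after 20 µM preincubation, because that treatment can suppress the later wave responsible for most of the area. Stronger expression may not fix this, and leaky channels can kill cells.

Put induced, confluent sister cultures in 20, 60 or 100 µM Ca2+ for 15 minutes at room temperature, with matching uninduced and 100 µM flufenamic acid controls. Capture a frame every second, covering 20 seconds at rest and ten minutes at 2 mM. Close with about 0.4 µM ionomycin to confirm that the indicator had room to rise. Divide the mean change from baseline by ionomycin's peak change, then integrate over those ten minutes.

If a blocker-sensitive wave appears at 2–3 minutes, keep the clones and use the concentration giving the clearest contrast. This behavior is not established for every line, so if no wave appears, assess the channels by dye uptake or patch clamp before discarding them.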